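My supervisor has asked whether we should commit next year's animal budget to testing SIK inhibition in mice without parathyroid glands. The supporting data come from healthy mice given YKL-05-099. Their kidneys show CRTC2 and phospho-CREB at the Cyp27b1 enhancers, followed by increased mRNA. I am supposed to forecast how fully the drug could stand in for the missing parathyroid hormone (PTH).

The forecast depends on whether those healthy mice supplied part of the response from their own glands. YKL-05-099 can raise PTH, and any resulting signal would be lost in our intended recipients. SK-124 can recruit CRTC2 and induce the gene without extra PTH or phospho-CREB, so a useful direct effect may remain. The evidence is correlational, and other groups do not always find a PTH rise. I need to establish it here.

First, and most important, I will measure PTH from about 30 minutes through 24 hours, including one hour, three hours and harvest. Steady calcium and phosphate would not rule out a surge. I will include FGF23, since either inhibitor can raise it and it may blunt later expression.

Second, I will set up YKL-05-099, structurally unrelated SK-124, PTH and a vehicle for each. The serum will tell me whether SK-124 really leaves PTH alone at our dose.

Third, each treatment gets its own time course. I will start around 30 minutes for PTH, because its kidney phospho-CREB signal can be gone within the hour. For the inhibitors, I will start at one hour for chromatin and three to six for mRNA.

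Fourth, I will immunoprecipitate CRTC2 for target inhibition and phospho-CREB for upstream signaling. Each enhancer's fold change is its normalized read density after treatment divided by that after vehicle. I will read the raw counts too, since tiny denominators exaggerate ratios.

Fifth, I will call whatever both inhibitors do probably on-target, and whatever only PTH and the PTH-raising drug do probably indirect. A negative with SK-124 counts only if it engaged its target.

Sixth, I will block PTH or its receptor, because potency or off-target activity could also separate the compounds.

My budget recommendation will rest on the response that survives blockade. Even then I will not promise full replacement, since SIK inhibition may not reproduce PTH's recruitment of the coactivator CBP.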